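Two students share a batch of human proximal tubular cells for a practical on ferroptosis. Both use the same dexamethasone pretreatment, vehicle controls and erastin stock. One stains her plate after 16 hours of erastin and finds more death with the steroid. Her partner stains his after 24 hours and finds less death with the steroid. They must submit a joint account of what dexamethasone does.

1. How can these results arise? Dexamethasone depletes glutathione, hastening early death. It also induces ferritin through its receptor and lowers labile iron, apparently slowing later death so that controls overtake.

2. What should the students calculate? Since either endpoint alone misleads, they should sample both times within each replicate and divide steroid-plus-erastin viability by vehicle-plus-erastin viability. Reversal requires ratios below 1, then above 1, and a treatment-by-time interaction.

3. How can they check the explanation? Support is correlative and from one line. They should track glutathione, ferritin and labile iron at both times, then test ferritin knockdown.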